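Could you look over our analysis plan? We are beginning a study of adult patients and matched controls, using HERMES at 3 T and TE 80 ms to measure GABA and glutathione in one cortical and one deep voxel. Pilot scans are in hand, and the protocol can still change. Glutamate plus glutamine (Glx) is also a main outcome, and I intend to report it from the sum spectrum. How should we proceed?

Taking Glx from the sum is the natural choice, since it keeps every transient without subtraction, but in adults it usually gives a higher coefficient of variation than the GABA difference spectrum. It can also reflect linewidth. Switching spectra only partly helps, because neither reliably reproduces the ordering of participants on short-TE PRESS, however you rescale it.

1. Most importantly, add short-TE PRESS in both voxels and register it as your primary Glx outcome.
2. Wherever it will not fit, label Glx exploratory, particularly in the thalamus. Specify the difference spectrum beforehand, inspect frequency drift, and report the sum separately as a sensitivity analysis.
3. While still blinded, compute SD/mean and the correlation with linewidth for each measure, region and scanner. Not every lab sees the same pattern, so establish yours.
4. Before letting an edited estimate replace PRESS, require a consistency intraclass correlation above about 0.75 in paired scans.
5. Include linewidth and scanner in the group model, and check whether patients have poorer spectra.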